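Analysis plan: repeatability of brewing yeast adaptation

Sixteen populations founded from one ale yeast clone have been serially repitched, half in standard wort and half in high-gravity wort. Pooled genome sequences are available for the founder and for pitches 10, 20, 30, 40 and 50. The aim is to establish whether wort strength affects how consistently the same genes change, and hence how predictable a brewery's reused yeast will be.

After excluding founder, synonymous and low-frequency variants, we will count detections of each mutation within each population. Only then will mutations be mapped to genes, giving an inclusive set and a persistent set that requires two detections of the same mutation. Fixation will not be required.

Both sets are needed because private, once-seen mutations enlarge the union in J = |A∩B| / |A∪B| without adding overlap. The wort generating more of them could falsely appear to have less repeatable lasting change. Frequency thresholds and adjustment for random overlap do not remove this bias.

For each set, we will report the difference in mean within-wort J, with a P value from permuting population labels. Counts of excluded genes will be examined against wort, depth and batch. A difference that fades after filtering, with more exclusions in the less similar group, will be read as probable dilution. Its size cannot be predicted beforehand.

Conclusions about durable change will use the persistent sets, without assuming selection. A sensitivity analysis will reinstate high-frequency mutations first detected at pitch 50.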